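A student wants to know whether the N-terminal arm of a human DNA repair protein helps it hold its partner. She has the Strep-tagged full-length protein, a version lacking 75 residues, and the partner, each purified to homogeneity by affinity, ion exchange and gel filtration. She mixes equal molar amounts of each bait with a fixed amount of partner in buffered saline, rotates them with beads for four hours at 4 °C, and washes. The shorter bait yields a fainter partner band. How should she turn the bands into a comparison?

Begin with what produces a band. For simple one-to-one binding at equilibrium, the fraction of bait occupied is P/(Kd + P), where P is the free partner concentration and Kd is the dissociation constant. If B is the amount of intact bait on the beads, w is the fraction of complex retained through washing, and N is nonspecific sticking, then:

Recovered partner = B × w × P/(Kd + P) + N.

A faint band can therefore reflect less bait, less available partner, or a weaker complex.

In mammalian lysate, B can fall during incubation because a truncation is selectively degraded by activities that ordinary cocktails miss, including the proteasome. That is the reason for adding MG-132 to such reactions. With co-expression, P can also differ because each construct affects the partner's abundance.

Here all three proteins are highly purified and mixed in buffer. There is no lysate to supply proteasomes, and the student sets the partner input with a pipette. She needs no MG-132, and the usual calculation follows by rearranging the equation.

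1. Quantify bait and partner in each eluate, keeping the signals within the detector's linear range.
2. Estimate N from partner incubated with empty beads, and subtract it from each partner signal.
3. Divide by recovered bait. Use the shared tag's signal, or divide a Coomassie signal by molecular mass so that the shorter bait is not undercounted.
4. Divide the truncation's value by the full-length value, and repeat independently to estimate the spread.

The result compares how much partner each molecule of bait retains. A ratio reproducibly below one means that the arm contributes to holding the partner under these conditions, whether through direct contact or through folding. Because washing enters the equation, she should report relative recovery rather than a ratio of affinities.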